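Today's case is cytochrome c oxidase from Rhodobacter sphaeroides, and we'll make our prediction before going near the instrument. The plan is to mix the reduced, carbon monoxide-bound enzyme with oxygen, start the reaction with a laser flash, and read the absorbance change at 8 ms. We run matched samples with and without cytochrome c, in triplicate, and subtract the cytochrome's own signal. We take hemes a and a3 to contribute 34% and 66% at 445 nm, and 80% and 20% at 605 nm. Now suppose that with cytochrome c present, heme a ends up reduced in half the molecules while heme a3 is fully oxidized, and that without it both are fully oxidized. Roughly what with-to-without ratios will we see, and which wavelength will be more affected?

The number we might hesitate over is the 34:66 split at 445 nm. The two hemes overlap heavily there, and other estimates put their contributions nearer 45:55. Since we want to use these weights to say which heme holds the electron, we should see whether the choice could change our prediction.

We first set the absorbance change without cytochrome c to one at each wavelength, because both hemes go from reduced to fully oxidized. With cytochrome c, heme a3 still makes its whole contribution, but heme a makes only half. At 445 nm we get 0.66 + 0.5 × 0.34 = 0.83. At 605 nm we get 0.20 + 0.5 × 0.80 = 0.60.

Now we try the other split. The 445 nm ratio becomes 0.55 + 0.5 × 0.45, or about 0.78. It has moved by roughly 0.05 and remains well above 0.60. To reverse the order, heme a would have to contribute a larger share at 445 nm than at 605 nm, which means more than 80%, and neither estimate comes close.

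We can also ask what we would see if heme a3 were the half-reduced one. The ratios would be about 0.67 to 0.73 at 445 nm and 0.90 at 605 nm, so the order would be the opposite with either set of weights. The disagreement over coefficients therefore cannot make us mistake one heme for the other.

We go to the instrument expecting ratios of about 0.8 at 445 nm and 0.6 at 605 nm. The 605 nm signal will be the more affected, losing about 40% of its amplitude against about 17% at 445 nm.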